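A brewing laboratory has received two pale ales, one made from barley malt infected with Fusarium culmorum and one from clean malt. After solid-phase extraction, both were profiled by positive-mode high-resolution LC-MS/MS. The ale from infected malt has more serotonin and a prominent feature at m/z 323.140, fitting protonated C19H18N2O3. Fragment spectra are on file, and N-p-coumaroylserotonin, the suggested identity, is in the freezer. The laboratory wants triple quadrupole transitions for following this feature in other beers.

The choice of transitions follows from what each mass measures.

A precursor mass counts atoms without locating them. An aromatic amide has an acyl half and an amine half, and transferring an oxygen between them leaves the total unchanged. Related isomers can also share fragments and rise alongside serotonin, so neither observation identifies the compound.

Collision breaks the amide bond, commonly leaving the charge on the acyl half and releasing the neutral amine. Therefore:

**Neutral amine mass = precursor m/z − acyl ion m/z.**

Each transferred oxygen shifts the acyl ion by 15.995. From the calculated precursor, 323.139, three readings follow.

| Acyl ion | Amine mass | Reading |
|---|---|---|
| 131.049 | 192.090 | Cinnamoyl with oxygenated serotonin or an isomer |
| 147.044 | 176.095 | Coumaroyl with serotonin |
| 163.039 | 160.100 | Caffeoyl with tryptamine |

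The freezer standard gives 147.044, but the marker in this kind of beer can give 131.049 instead. A quadrupole set for the first rejects the second, so tuning on the standard could make the marker invisible. The procedure must start from the beer.

1. Read the acyl ion in the ale's own spectrum and do the subtraction. This decides everything that follows.
2. If it is cinnamoyl, choose 323.1 → 131.05. That ion loses CO to give 103.05 and then acetylene to give 77.04, so test both as qualifiers.
3. Optimize collision energies on the infected-malt ale extract, keeping 323.1 → 147.04 to watch for the coumaroyl isomer.
4. Search for relatives sharing the acyl ion. Cinnamoylserotonin would appear at 307.144 and lose 130.042 to give an amine ion near 177.10.
5. Add the standard to the extract. Two peaks with different acyl ions exclude coumaroylserotonin as the marker.
6. Check that the transitions coelute with the original feature and are stronger than in the control ale.

Subtraction cannot locate oxygen within the amine, so report a putative oxygenated cinnamoyl-serotonin derivative by relative response. Support across cultivars and fungal isolates is lacking, so repeat the first step for each new material.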